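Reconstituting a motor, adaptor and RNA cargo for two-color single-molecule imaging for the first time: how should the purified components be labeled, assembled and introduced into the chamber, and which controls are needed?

I would label the motor and RNA, leave the adaptor unlabeled, assemble them at high concentration, and dilute just before imaging. RNA moving with a motor then reports on the complete complex.

Put a SNAP or Halo tag on the motor away from its adaptor-binding site, label with a two- to threefold excess of a dye such as JF549 for one to two hours on ice, and remove free dye by gel filtration. Transcribe the RNA with a little Cy5-UTP, aiming for a few dyes per molecule. End labeling is better if you want to count RNAs or if internal dyes disrupt binding. Measure both labeling efficiencies, and check the RNA on a denaturing gel.

Start with 100 nM motor, 200 to 500 nM adaptor and 200 to 500 nM RNA for 30 to 60 minutes on ice. A reasonable buffer is 30 mM HEPES pH 7.3, 50 mM potassium acetate, 2 mM magnesium acetate, 1 mM EGTA and 1 mM DTT, plus RNase inhibitor.

In a biotin-PEG chamber, introduce streptavidin and then biotinylated, taxol-stabilized microtubules, washing after each. Dilute the complex to about 0.2 to 2 nM motor in buffer containing 2 mM Mg-ATP, 10 µM taxol, 0.5 mg/mL casein, an oxygen scavenger and Trolox. Flow it in immediately and image by TIRF at two to ten frames per second with alternating excitation. Make a fresh dilution for each chamber. If complexes fall apart, lower the salt or include 20 to 50 nM unlabeled adaptor.

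The essential controls are omitting the adaptor, omitting the motor, and using RNA with its recognition element mutated, all of which should largely abolish RNA transport. Omit the RNA to see whether cargo activates the motor. Image each label alone for bleed-through, align channels with multicolor beads, and estimate chance colocalization by shifting one channel. Establish motility first, remembering that some motors need activators, as dynein needs dynactin and an activating adaptor.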